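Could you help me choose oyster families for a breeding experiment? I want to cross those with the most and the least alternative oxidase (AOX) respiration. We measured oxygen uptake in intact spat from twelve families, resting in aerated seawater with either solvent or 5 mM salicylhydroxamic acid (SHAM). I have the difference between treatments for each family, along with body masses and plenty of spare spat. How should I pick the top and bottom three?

Rank families by what SHAM removes when cyanide (KCN) is present. Either drug alone can sharply raise oxygen uptake in unstressed animals, so your current differences could rank families by stimulation.

Give about ten spat per family each treatment: solvent, KCN, SHAM or both. Match solvent, pH and exposure time. Calculate rate(KCN) − rate(KCN + SHAM), adjusting for mass, and select the extremes. This ranks apparent AOX capacity, which depends on SHAM's specificity and does not measure normal flux.

Reports of stimulation are mixed, so check whether your SHAM rates exceed their controls.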